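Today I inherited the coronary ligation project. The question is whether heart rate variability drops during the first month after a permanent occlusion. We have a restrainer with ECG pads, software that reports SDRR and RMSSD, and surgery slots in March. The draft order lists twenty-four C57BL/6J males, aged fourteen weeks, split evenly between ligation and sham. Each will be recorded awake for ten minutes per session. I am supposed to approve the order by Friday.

The strain is the line I need to change. Restraint leaves C57BL/6 variability near its floor, so a big infarct could give me two overlapping groups. F1 offspring of C57BL/6 and 129/Sv start about three to four times higher, then drop some 60–80%. Both finish in much the same place, which makes the starting value decisive.

The quantity is wrong too. With roughly half of ligated hybrids dying, six survivors of each sex would take fifteen males and twelve females, before counting shams.

Results differ between laboratories, and the supporting infarct work comes from just one and lacked shams. I will buy a small batch of B6129SF1/J first and record them beside a few C57BL/6J in our restrainer after the planned acclimatisation. Their variability should be several times greater, and that advantage should be gone ten minutes after atropine (0.5 mg/kg) and propranolol (1 mg/kg), given intraperitoneally.

Then I can size the groups for a more modest fall and book days 3, 7, 14 and 28. Day 1 would be muddied by surgery and buprenorphine.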